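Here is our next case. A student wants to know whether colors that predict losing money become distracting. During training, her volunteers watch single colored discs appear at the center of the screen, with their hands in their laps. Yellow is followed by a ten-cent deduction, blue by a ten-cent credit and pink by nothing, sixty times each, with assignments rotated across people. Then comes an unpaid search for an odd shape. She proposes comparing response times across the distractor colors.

Should she redesign the payments? Think about when a loss color can secretly become rewarding. That happens when people must respond to it and a miss costs more than a hit. Finding the color then saves money, and later capture might reflect that saving. In such a task, you would move the loss onto correct responses and make misses worth zero.

But these volunteers just watch. There are no hits or misses, and noticing yellow faster cannot save a cent. Nobody has a response to withhold, and each color already gets the same number of pairings, so there is no accuracy gap to repair.

She should go ahead as proposed. For each person, she subtracts the mean response time with the neutral distractor from the mean with the loss distractor, and does likewise for gain. The neutral color is the right baseline because it is equally familiar. She then compares gain and loss directly. Any effects are likely to be small, so she needs a generous sample, and her conclusion will concern colors that predict small monetary losses.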